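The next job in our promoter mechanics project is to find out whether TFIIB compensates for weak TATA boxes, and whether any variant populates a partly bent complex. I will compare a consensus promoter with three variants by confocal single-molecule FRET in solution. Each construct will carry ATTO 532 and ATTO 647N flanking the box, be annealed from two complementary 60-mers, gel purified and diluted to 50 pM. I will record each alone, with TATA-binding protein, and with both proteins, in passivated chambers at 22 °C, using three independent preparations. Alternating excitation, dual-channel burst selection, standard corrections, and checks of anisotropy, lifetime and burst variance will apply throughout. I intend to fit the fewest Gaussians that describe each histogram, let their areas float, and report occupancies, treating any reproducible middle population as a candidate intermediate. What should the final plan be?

A middle population is the result most open to misreading. Fast exchange between straight and bent DNA could produce one, but TBP complexes generally last far longer than a millisecond transit, and burst variance and lifetime should expose exchange within a burst. Acceptor bleaching or blinking is covered by alternating excitation and dual-channel selection, while coincident molecules should be rare at 50 pM. ATTO 647N could stick to DNA or protein, which my anisotropy and lifetime checks should flag.

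Strand separation is unlikely for a 60-base-pair duplex at 22 °C in binding buffer, even this dilute. Gel purification removes leftover strands and hairpins, and the DNA-only histograms would show any survivors. Protein loss to the walls could shift occupancies, but passivation limits it, and independent preparations will reveal erratic losses.

The remaining limits concern interpretation. A variant with one shifted bound peak may simply bend less or position TBP differently, whereas a middle peak coexisting with free and fully bent DNA is better evidence for an additional state. Neither proves a step on the binding pathway, so calling it a candidate is appropriate. Likewise, if TBP alone nearly saturates the consensus, little change with TFIIB would reflect that ceiling. The informative comparisons are the variants with room to gain occupancy, and the TBP-only recordings will identify them.

I am fairly confident in the design and will run it unchanged. I will read a reproducible TFIIB-dependent rise in a variant's bent fraction towards the consensus value as compensation at the concentrations used, and report middle populations that survive the existing checks as candidate intermediates.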